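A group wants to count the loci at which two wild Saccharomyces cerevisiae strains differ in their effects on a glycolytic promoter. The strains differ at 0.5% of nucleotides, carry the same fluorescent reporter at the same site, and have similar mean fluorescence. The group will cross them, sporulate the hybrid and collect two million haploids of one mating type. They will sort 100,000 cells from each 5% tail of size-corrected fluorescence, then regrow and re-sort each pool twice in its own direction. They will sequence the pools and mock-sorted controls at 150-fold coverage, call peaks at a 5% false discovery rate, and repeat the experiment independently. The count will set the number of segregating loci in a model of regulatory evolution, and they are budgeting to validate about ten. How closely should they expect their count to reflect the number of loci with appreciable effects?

Sampling is unlikely to limit this count. Pools of 100,000 cells suffer little drift, three rounds of sorting amplify modest effects, and 150-fold coverage gives good allele frequencies once neighbouring markers are combined. Mock sorting accounts for most selection during regrowth, size correction removes an obvious confounder, and a 5% false discovery rate with independent replication should leave few spurious peaks.

The difficulty lies in equating peaks with loci. At 0.5% divergence, the strains differ at roughly 60,000 positions, or one every 200 bases. A single meiosis produces only a handful of crossovers per chromosome, so variants tens of kilobases apart usually travel together. Sorting therefore acts on the summed effect of a block containing a hundred or more differences. Two causal variants acting in the same direction will tend to give one peak. Two acting in opposite directions may give none, even if each would have a large effect alone.

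The similar parental means offer no reassurance, because they are equally compatible with few differences and with many that balance. Indeed, if appreciable loci exist, each parent must carry both raising and lowering alleles. Re-sorting can enrich rare recombinants between neighbours, but it creates no new ones, and the replicate has the same linkage. The two experiments could thus agree beautifully while merging or cancelling the same loci.

How large would the shortfall be? If only ten loci were scattered over sixteen chromosomes, most would be resolved. If there were a hundred, close neighbours would be common and the count could be several times too low, though results differ between labs on how much linked, opposing alleles actually hide. Validating ten peaks would confirm those regions without testing the apparently flat ones, and the model would still attribute regulatory variation to too few loci.

The group should expect an undercount, possibly a severalfold one, although its size cannot be determined from this design. The mapping is worth doing, but its count should enter the model as a lower bound, with the conclusions tested at substantially larger values.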